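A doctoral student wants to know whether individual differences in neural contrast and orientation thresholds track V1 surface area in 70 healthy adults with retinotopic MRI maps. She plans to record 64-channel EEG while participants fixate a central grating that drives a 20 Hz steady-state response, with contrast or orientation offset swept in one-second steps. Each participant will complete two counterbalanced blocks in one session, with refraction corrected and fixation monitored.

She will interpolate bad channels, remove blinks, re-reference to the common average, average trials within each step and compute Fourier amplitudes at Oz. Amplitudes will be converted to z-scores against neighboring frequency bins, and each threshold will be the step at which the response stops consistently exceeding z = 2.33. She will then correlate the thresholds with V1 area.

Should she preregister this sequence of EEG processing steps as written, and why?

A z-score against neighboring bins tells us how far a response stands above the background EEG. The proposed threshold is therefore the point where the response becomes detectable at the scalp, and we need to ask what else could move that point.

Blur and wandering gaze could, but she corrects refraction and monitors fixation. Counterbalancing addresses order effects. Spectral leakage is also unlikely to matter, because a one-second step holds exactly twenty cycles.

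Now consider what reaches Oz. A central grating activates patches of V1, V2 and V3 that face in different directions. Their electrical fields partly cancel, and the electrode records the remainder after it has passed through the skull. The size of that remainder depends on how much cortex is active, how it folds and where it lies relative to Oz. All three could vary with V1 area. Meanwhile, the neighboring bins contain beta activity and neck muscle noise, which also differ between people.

Could she cancel more of that background before computing z? The voltage at Oz is always a difference from a reference, and the most useful reference shares its noise while carrying less of its response. The average of 64 channels is a poor match for activity confined to the back of the head. O1, O2, POz and Iz should match it much better, while the response to a central grating should fall off around Oz. Subtracting their mean would shrink the response, but could shrink the noise more.

That matters because every threshold is decided where the response is barely detectable. With the common average, she risks letting avoidable noise shift those crossings and hide a real relationship with V1 area. She should plan on the local occipital reference, and preregister it once a pilot comparison with the common average supports it on z-scores and agreement between blocks for each sweep type. Because folding and skull thickness still affect signal size, she should add a secondary analysis with peak amplitude as a covariate.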